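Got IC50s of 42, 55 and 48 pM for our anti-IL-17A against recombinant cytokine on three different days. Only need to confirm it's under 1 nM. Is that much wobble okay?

Yes, that's very good agreement. Your mean is about 48 pM with a CV of 13%, and cell-based IC50s commonly vary twofold between days. Even your highest value is 18-fold below the 1 nM cutoff, so provided the curves have clear upper and lower plateaus, you don't need another run.

Report it as 48 ± 7 pM (mean ± SD, three independent experiments). Include the IL-17A concentration you used, since the IC50 depends on how much cytokine there is to neutralize.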